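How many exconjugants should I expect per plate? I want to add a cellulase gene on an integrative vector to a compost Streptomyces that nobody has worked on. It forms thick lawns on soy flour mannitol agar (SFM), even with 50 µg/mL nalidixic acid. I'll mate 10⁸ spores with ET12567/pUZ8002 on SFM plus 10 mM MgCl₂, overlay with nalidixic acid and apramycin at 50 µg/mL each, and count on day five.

Best answer. You needn't fear that the drug used to remove the donor will kill your recipient, as it already grows at that dose.

You are, though, forecasting one ability from another. Thriving under some condition doesn't show that an organism will acquire DNA there, and with no track record you have nothing else to go on. Those thick lawns are compatible with a count of zero, which could send you off rebuilding a perfectly good vector.

So no number is dependable until you compare media. Casein starch agar can give tens to hundreds per plate where SFM gives none, although the evidence is limited and the difference unexplained. Put both in your first experiment, each with 10 mM MgCl₂, before adjusting anything else. Try the methylating donor S17-1 on both too, since it can beat ET12567 by an order of magnitude or more.

Make your final count no earlier than day ten. Glossy latecomers without spores may be real exconjugants altered by the magnesium, so restreak them on selective plates with no added magnesium or calcium, and check them by PCR before excluding any.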